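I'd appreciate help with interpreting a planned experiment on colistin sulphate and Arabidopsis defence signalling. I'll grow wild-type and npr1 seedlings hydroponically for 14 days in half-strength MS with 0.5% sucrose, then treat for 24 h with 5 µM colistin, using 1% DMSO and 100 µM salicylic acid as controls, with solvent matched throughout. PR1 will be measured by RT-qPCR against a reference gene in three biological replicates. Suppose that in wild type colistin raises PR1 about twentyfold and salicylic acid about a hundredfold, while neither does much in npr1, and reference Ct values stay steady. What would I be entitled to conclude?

The comparison rests on fold changes within each genotype, so the first question is whether their denominators are comparable. Basal PR1 is low and may be lower still in npr1, where a Ct near the detection limit would make the ratio imprecise. To conceal a wild-type-sized response, however, the mutant would need either a greatly raised baseline or transcript levels that remained barely measurable even after induction. The former is not expected of npr1, and the latter would still mean that PR1 accumulation had largely failed. Reporting reference-normalised expression alongside fold changes makes this clear.

The genotypes might also differ in how well they tolerate treatment, since npr1 seedlings are unusually sensitive to salicylic acid. That injury is mainly associated with higher concentrations and prolonged exposure. Erasing a twentyfold or hundredfold response in 24 hours would require severe damage, which is unlikely at these doses and fits poorly with steady reference Ct values. Those values also argue against a normalisation artefact, since twentyfold corresponds to about 4.3 cycles. Solvent and growth medium are shared, and the sulphate supplied with colistin is negligible beside that in the medium.

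The supported conclusion is that colistin induces PR1 transcript accumulation in these seedlings and that this induction depends largely on NPR1. Salicylic acid behaves as expected in both genotypes, confirming that the assay works and that the mutant is defective in the response. The formal test is the genotype-by-treatment interaction on ΔCt values. The result is consistent with colistin acting through the salicylic acid pathway, upstream of or at NPR1, or through a parallel input that still needs NPR1. It does not show that colistin raises salicylic acid, binds NPR1 or improves disease resistance, and the different doses do not establish relative potency. Testing sid2 or NahG seedlings would show whether salicylic acid accumulation is required.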